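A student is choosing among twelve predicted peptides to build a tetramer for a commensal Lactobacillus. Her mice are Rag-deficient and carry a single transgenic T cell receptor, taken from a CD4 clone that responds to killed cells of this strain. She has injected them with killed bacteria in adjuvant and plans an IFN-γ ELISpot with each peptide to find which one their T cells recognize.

Question 1. When does bacterial immunization followed by peptide recall miss real epitopes?

It can miss them in mice with a diverse repertoire, probably because the response is shared among many specificities and each remains rare. In that setting, one primes with peptides to raise the frequency, then recalls with killed bacteria, alongside peptide wells, to test processing.

Question 2. Does that concern apply to her animals?

It does not. Essentially all their CD4 cells bear the same receptor, so the response cannot be scattered across epitopes. The parent clone's reaction to killed bacteria also shows that its target is naturally processed. Immunizing further groups with peptides would spend mice without solving any problem.

Question 3. How should she proceed?

She should run the ELISpot as planned, with presenting cells and with no-antigen, irrelevant-peptide and ConA controls. Plating several cell dilutions will keep the spots countable. A peptide that reproducibly stimulates above the negative controls is her tetramer candidate. If none does while killed bacteria still stimulate the cells, the target probably lies outside her twelve.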